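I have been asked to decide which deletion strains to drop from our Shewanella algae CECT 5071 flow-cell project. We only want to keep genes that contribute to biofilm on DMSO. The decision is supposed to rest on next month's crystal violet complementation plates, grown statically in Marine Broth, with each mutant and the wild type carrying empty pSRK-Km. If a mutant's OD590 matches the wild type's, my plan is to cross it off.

A quick list would risk discarding exactly the genes we want. In this system, the empty vector raises baseline biofilm enough to hide the roughly twofold DMSO response, so a mutant that has lost it can match wild type.

I therefore need the plasmid-free parent and each plasmid-free mutant beside the vector strains, all with and without 35 mM DMSO. Those comparisons show the response regardless of how the vector masks it, though they won't repair the complementation comparison.

I'll use strip plates and photograph bottoms and rings separately before dissolving anything. By eye, the DMSO biofilm sits on the bottom and plasmid carriers make a heavy ring, which probably swamps the difference in the total. Pictures can't give me effect sizes, so I'll then dissolve the stain in 30% (v/v) acetic acid and read OD590.

For each plasmid-free strain, I'll divide the blank-corrected reading with DMSO by the reading without it. I will drop a mutant only when that ratio reproducibly matches the increase in the plasmid-free parent.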